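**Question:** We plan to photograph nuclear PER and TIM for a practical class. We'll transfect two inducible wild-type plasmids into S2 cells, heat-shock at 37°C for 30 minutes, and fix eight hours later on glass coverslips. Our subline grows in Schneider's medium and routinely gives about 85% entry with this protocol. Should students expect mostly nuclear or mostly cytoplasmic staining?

**Best answer:** You might fear that heat shock will disrupt transport, but the same pulse is already part of your working protocol.

You are also trusting a cultured stock to supply machinery that you don't transfect. Old stocks can lose functions unnoticed, making sound proteins look incapable. Some S2 sublines appear short of importin α1, which brings in TIM with PER attached, and their entry is slow and partial.

That problem requires a subline that imports poorly, however, and yours reaches about 85% unaided. Expect nuclear signal in most expressing cells, with a minority remaining cytoplasmic. You have no need to add importin for these pictures, so transfect your two plasmids and fix at eight hours as planned.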